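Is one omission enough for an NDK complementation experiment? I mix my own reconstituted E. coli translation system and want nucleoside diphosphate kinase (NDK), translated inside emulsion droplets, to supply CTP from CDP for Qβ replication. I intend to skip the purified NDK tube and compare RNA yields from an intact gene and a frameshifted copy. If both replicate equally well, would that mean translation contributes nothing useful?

No, because the mix could be supplying the activity itself. Trigger factor preparations can carry high NDK-like activity even after stringent repurification. The evidence comes from one laboratory's stock, but treat any batch as a possible carrier.

Start by leaving trigger factor out. Without it, the system still makes enough active Qβ replicase for long-term replication in droplets. Should the contaminant be adenylate kinase, omission might not reduce CDP conversion, so clean the rest too.

Put the remaining proteins over two successive affinity columns in stringent buffer. Make a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes 20-fold in base with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, then spin at 150,000 g for 2 h at 4°C. Rinse, redissolve in base with 30 mM KCl, and repeat. Finish with three rounds of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter.

Compare your constructs in that cleaned mix, using the frameshifted copy to measure the activity that remains.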